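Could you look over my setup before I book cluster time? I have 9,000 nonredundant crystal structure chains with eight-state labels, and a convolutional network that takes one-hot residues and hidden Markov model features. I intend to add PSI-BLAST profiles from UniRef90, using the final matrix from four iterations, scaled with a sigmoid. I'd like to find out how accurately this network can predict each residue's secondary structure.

A quick run with those settings could understate your network's attainable accuracy by roughly two points. By round 4, the profile includes distant homologs, whose differing local structures probably weaken the signal. My plan would be to search for two rounds, retain the matrix built after each, and supply both as 40 log-odds features alongside your other inputs. Drop the sigmoid as well, since preserving contrasts among strong scores may add a little. Experience differs among groups, so test this against your original settings on validation chains, changing one choice at a time over several seeds.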